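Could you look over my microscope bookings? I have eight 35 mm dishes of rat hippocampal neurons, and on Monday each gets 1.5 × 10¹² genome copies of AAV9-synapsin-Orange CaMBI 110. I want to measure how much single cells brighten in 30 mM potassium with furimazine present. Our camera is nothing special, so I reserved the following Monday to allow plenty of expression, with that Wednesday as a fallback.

Move your session to Friday, day 4. At this dose the sensor can clump extensively by day 5, and neurons with puncta keep fluorescing but give little bioluminescence and no potassium response. Both bookings risk that outcome. For a fallback, transduce some dishes later so that they get their own day 4.

The exact day is not firmly established, so inspect at high magnification daily from Thursday. Record once fluorescence is diffuse and a sister dish's bioluminescence rises with potassium. Reject punctate neurons before opening their traces, and report their share.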